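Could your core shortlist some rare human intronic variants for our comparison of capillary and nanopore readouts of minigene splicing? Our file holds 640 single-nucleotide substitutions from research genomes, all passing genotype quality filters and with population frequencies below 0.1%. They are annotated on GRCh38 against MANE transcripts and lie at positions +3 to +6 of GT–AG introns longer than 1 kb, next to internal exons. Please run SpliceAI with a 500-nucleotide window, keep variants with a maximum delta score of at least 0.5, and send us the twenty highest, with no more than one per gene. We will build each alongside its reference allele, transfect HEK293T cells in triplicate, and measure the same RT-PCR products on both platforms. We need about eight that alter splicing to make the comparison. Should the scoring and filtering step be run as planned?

The shortlist has to deliver about eight splice-altering variants from twenty, a success rate of 40%. It does not have to find every active variant or establish that any causes disease, so true positives lost below the threshold cost nothing here.

These variants are well suited to SpliceAI. Positions +3 to +6 form part of the donor sequence recognised by U1 snRNA, and substitutions there are a common cause of exon skipping and cryptic donor use. Ordinary GT–AG junctions beside internal exons of well-annotated human transcripts are abundant in its training data. Rarity is no obstacle, since the model reads sequence alone. The 500-nucleotide window could miss a distant replacement site, but the weakened donor lies only a few bases from each variant and will be scored regardless.

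Could too few pass? Twenty is about 3% of 640, and these positions are sensitive enough that a larger share should reach 0.5. The limit of one per gene would matter only if the file were concentrated in very few genes, and any shortfall would be obvious before cloning began. Taking the highest scores may favour nearly complete skipping over subtle mixtures, but that still meets the stated need for altered products to measure on both platforms.

Some predictions will fail in the assay, because a minigene usually shortens long introns and HEK293T cells lack some tissue-specific regulators. Donor recognition, however, relies on machinery common to all cells, and the affected sequence travels with the exon into the construct. The paired reference allele will expose exons that splice badly in the vector, and the design can absorb twelve failures. Any PCR preference for shorter products enters before the material is divided between platforms.

The scoring and filtering should be run as planned. Eight or more successes are very likely, although delta scores are not exact probabilities of success in a minigene. A second predictor or a tighter filter would add work with little prospect of changing that outcome.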